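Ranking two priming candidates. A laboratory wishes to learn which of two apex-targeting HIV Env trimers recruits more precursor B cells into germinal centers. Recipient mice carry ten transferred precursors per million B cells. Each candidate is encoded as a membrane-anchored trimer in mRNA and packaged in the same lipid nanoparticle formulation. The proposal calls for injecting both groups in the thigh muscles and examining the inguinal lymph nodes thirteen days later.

Both candidates are delivered as mRNA, so the animal's own cells make and display the trimers. That settles the choice of route. A shared intramuscular route can mislead when one arm is soluble apex trimer in Sigma adjuvant, which may barely prime rare precursors from muscle and needs an intraperitoneal test with a spleen readout. Neither arm here contains that formulation, and mRNA-LNP can prime well from muscle. The proposal should proceed as written.

Verify the splenic precursor frequency in spare recipients, and immunize 24 hours after transfer. Each animal receives 10 μg of mRNA-LNP in a total of 100 μL, divided between the thighs within approved volume limits. Harvest the inguinal nodes on day 13 and calculate recruitment as 100 times the number of donor germinal center B cells divided by all germinal center B cells. Antigen and epitope-knockout probes establish whether the recruited cells recognize the apex. A day 42 cohort can be added if persistence matters. With route, tissue, and packaging held constant, a reproducible difference can be assigned to the constructs.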